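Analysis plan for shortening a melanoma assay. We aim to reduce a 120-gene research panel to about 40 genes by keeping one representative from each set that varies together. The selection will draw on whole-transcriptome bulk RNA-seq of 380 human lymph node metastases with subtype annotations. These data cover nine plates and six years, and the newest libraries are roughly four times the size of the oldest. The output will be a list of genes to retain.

Before judging redundancy, we will correct log raw counts gene by gene with RUV-III. Each subtype will be averaged within plates, and matching averages will serve as pseudo-replicates across plates, alongside control genes carrying little biological signal.

FPKM and a clean PCA plot would be insufficient. Many genes in tumours do not track library size proportionally, so scaling leaves or adds trends. Scaled cohorts pooled like ours contain false correlations and lack real ones, so we could discard informative genes while keeping redundant ones. Only corrected correlations will determine which genes stay.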